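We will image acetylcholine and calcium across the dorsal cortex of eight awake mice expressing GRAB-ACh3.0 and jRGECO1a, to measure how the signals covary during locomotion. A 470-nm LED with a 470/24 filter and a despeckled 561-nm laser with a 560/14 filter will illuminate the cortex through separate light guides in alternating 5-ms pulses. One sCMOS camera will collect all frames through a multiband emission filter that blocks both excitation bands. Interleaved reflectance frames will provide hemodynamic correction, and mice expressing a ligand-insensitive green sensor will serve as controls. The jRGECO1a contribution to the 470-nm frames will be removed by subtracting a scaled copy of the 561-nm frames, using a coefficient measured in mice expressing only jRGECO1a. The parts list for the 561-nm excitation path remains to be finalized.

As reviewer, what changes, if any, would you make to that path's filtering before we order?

The 560/14 filter is a suitable cleanup filter for this laser, but the proposal does not say where it sits. It can reject only light generated upstream of it. As the beam crosses the despeckler and light guide, a small fraction can be converted to longer wavelengths by fluorescence in polymers, adhesives or the guide core, and by Raman scattering. A filter mounted at the laser would leave all of this in the illumination.

Some of that light could fall within the red emission band, scatter back from the skull or cortex and reach the camera as though it were jRGECO1a fluorescence. The multiband filter deals with reflected 561-nm light, so direct laser leakage is a lesser concern, but it cannot reject wavelengths it was chosen to transmit. Alternating the pulses does not help either, because the background appears whenever the laser is on.

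I would expect such a background to reduce the apparent fractional calcium response and to vary with blood volume during locomotion. The reflectance correction may not remove it fully, since it is absorbed differently from light that enters at one wavelength and leaves at another. Subtracting scaled red frames could then carry some of the error into the acetylcholine signal, biasing the covariance. The ligand-insensitive mice might expose that artifact, but would not repair the calcium measurement. By contrast, excitation of jRGECO1a at 470 nm already has its own calibration and gives no reason to alter this path.

I am confident about the mechanism, although its size depends on the guide material and could be small. Avoiding it costs little while the parts list is open.

I would keep the 560/14 filter and mount it at the output of the light guide, downstream of the despeckler, with blocking specified across both emission bands. Order a collimating lens to go immediately before it, because steeply angled rays shift an interference filter's passband toward shorter wavelengths and could cost you laser power and uniformity.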